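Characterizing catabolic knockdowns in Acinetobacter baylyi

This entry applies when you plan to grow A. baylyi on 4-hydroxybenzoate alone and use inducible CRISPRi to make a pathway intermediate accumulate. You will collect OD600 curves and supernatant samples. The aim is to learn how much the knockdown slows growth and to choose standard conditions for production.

1. Prepare replicate cultures for two induction times, inoculation and early exponential phase. Using only the first could cost yield, as it does with pcaIJ knockdown in P. putida on p-coumarate, where waiting gives more β-ketoadipate and a lower minimum growth rate.
2. Give each timing a non-targeting control, to account for effects of inducer and dCas9.
3. Dose the later set when its OD starts rising steadily, since lag varies.
4. Follow at least three further doublings, because existing enzyme takes time to dilute.
5. Compare short-window growth rates at matched densities, as final OD can conceal a temporary slowdown.
6. Compare yields after the substrate is consumed, so slower cultures are judged fairly.

Is waiting certain to help? No. The benefit is established for a single guide, strain, substrate, promoter and dose. These steps reveal whether timing matters in Acinetobacter, though they cannot tell you why.

If both timings resemble their controls, strengthen the knockdown. Otherwise, use either in a tie, and adopt any winner whose lead exceeds the replicate scatter.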